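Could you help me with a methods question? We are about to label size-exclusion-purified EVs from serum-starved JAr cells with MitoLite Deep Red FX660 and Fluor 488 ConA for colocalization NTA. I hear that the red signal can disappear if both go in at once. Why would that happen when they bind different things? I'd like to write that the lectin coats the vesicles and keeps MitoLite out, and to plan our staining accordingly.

The loss is real. JAr EVs exposed to both dyes at once give little or no MitoLite signal, and their ConA signal is weak too. The reason has not been pinned down, however. Surface-bound ConA might hinder MitoLite from entering or staying in the vesicles, but saturation or background from unwashed dye might also conceal dim particles. State the interference as fact and offer coating only as a possibility.

You can avoid most of the loss without settling the mechanism. Mix 10 µL of EVs, at about 1 × 10¹⁰ particles/mL, with 1 µL of MitoLite diluted 1:50 in PBS. Leave them in the dark at room temperature, for an hour as an initial choice. Add 1 µL of 480 nM ConA straight into that tube, finish at the two-hour mark and dilute to 1 mL with PBS for reading.

Run matched single stains and an EV-free tube with both dyes. Each color should hold on to about two thirds or more of its single-stain positive fraction. Use this MitoLite-first protocol, and report the retention you measure in your methods.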